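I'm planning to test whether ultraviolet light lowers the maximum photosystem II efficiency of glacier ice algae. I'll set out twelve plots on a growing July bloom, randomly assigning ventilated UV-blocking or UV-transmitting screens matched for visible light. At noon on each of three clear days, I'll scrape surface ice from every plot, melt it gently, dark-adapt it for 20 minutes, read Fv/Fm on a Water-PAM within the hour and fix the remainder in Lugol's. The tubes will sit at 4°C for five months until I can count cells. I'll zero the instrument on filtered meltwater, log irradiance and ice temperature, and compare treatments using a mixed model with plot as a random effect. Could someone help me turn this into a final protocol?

Your design already handles the likeliest sources of a false UV effect. Screens can warm the ice and shade the algae, but both treatments have ventilated screens matched for visible light, and your logs will show the conditions they produce. Random assignment guards against bloom patchiness, and the plot effect stops three visits from being counted as independent replicates.

Some recovery could occur between scraping and reading. However, relaxing short-lived quenching is the purpose of dark adaptation, and repair of damaged photosystem II should be slow in cold, dark samples over less than an hour. Some quenching may persist, so a lower Fv/Fm would show reduced efficiency without proving damage. The algae's dark pigments and mineral particles can weaken the signal, but they should scale both fluorescence readings similarly and largely cancel in the ratio, while your blank removes dissolved background.

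Five months in Lugol's also seems acceptable to me. Iodine can fade and cells can shrink, but these algae have sturdy walls, you want counts rather than volumes, and your main measurement will have been made on live cells. With six plots per treatment you could miss a subtle response, so a null result will only exclude effects outside its confidence interval.

I would run it as you have described. Assign six plots to each screen type at random and log irradiance and ice temperature. At noon on each of the three clear days, scrape every plot, melt the samples gently and dark-adapt them for 20 minutes. Zero the Water-PAM on filtered meltwater and read Fv/Fm within the hour, then fix the remainder in Lugol's and store it at 4°C for counting. Fit treatment and day as fixed effects with plot as a random effect, and report the treatment difference and its interval as the effect of ambient UV on midday Fv/Fm in this bloom.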